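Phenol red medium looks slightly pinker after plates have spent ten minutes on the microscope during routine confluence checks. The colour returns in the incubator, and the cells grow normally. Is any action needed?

No action is needed. Bicarbonate-buffered medium loses CO2 in room air, so its pH rises slightly and the phenol red turns pinker. That reverses in the incubator, and your cells' normal growth shows they tolerate it.

Carry on as you are. If you ever need to image for more than about half an hour, use medium with 10 to 25 mM HEPES or a stage incubator with CO2.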